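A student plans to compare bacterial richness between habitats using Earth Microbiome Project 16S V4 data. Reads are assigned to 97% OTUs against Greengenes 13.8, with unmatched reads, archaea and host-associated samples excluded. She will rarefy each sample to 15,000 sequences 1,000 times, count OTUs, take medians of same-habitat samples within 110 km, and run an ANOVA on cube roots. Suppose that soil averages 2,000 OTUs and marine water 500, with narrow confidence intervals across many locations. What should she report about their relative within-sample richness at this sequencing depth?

The figures indicate that a soil sample contains about four times as many bacterial OTUs as a marine water sample at equal sequencing depth.

Reference matching could distort this, because 97% units merge close relatives and bacteria missing from Greengenes are discarded. To erase the difference, however, the method would have to recover diversity about four times as efficiently in soil as in seawater. Both habitats pass through the same procedure, soil contains many poorly represented lineages of its own, and the dominant marine groups are well represented in the database. Unequal losses could shift the ratio, but are very unlikely to close a gap this large. Merging nearby samples also keeps a few heavily sampled sites from driving the result.

The fourfold difference therefore stands. She should report that soil is substantially richer within samples, averaging about 2,000 reference-matched 97% OTUs per 15,000 sequences against 500 in marine water, and give the confidence intervals alongside the ANOVA on cube roots.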